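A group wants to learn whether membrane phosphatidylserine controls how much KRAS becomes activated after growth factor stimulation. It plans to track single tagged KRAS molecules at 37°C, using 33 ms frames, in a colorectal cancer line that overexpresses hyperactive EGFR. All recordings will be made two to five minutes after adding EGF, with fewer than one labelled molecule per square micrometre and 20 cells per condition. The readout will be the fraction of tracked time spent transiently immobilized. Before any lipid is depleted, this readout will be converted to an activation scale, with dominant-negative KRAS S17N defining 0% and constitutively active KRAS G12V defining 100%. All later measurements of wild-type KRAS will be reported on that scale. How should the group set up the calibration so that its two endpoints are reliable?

My first thought is to record both mutants exactly like wild type, two to five minutes after EGF. That works only if immobilization reflects activation in both, so I need to consider what else could stop a molecule.

Bleaching, localization error and 33 ms frames can distort brief pauses, but identical imaging should make those errors broadly comparable. Sparse labelling limits mistaken links between tracks. Twenty cells can give a reasonable mean if I treat cells as the observations, though no sample size would repair a biased endpoint.

G12V is largely GTP-bound without stimulation, so its pauses plausibly reflect effector binding and nanoclustering. EGF could change the available binding sites, which favours measuring it in the same window as wild type.

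S17N worries me more. It is dominant negative because it binds nucleotide poorly and holds on to exchange factors such as SOS. Activated EGFR recruits SOS to the membrane, and this line has abundant, hyperactive receptor. S17N might therefore pause at receptor complexes while entirely inactive, though labs have reported mixed results on this. That would raise the zero, compress the scale and make real wild-type activation look small or negative. Simply omitting EGF would not settle this, because the receptor may signal without it.

I can test that risk by suppressing receptor activity. If S17N pauses just as much, the concern largely falls away. If it pauses less, its stimulated value includes receptor-dependent trapping and cannot represent inactive KRAS generally.

I would therefore record both mutants in the planned EGF window, at matched low expression, and add serum-starved, EGFR-inhibited recordings of S17N and wild type before fixing the scale. Stimulated G12V would define 100%. Stimulated S17N would define 0% only if it agrees with those inhibited baselines. Otherwise I would use inhibited S17N, provided it lies near inhibited wild type and well below G12V. I expect inhibition to lower S17N immobilization, but am only moderately confident.

My two precautions would be to confirm that the inhibitor suppresses EGFR phosphorylation, and to remeasure both endpoints after phosphatidylserine depletion, which could change immobilization without changing GTP loading.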